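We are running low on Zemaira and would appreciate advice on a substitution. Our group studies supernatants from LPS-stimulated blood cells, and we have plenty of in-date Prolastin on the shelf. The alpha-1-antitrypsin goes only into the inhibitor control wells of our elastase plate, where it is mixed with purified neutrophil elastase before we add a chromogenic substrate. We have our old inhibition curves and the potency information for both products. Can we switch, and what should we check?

Yes, you can switch after a routine reagent check. Exchanging these products becomes a problem when filtrate from antitrypsin-treated mononuclear cells is used to suppress LPS-induced IL-1β. That activity tracks the free Cys232 thiol, which Prolastin largely lacks. Your protein only has to inhibit purified elastase. That depends on its reactive center loop, and both products are standardized for this function.

Reconstitute the Prolastin as directed and calculate its concentration from the stated functional content. Prepare a dilution series of each product in your assay buffer, spanning inhibitor-to-enzyme molar ratios from zero to about two, and include your normal control concentration. Preincubate with a fixed amount of elastase for your usual time, add substrate, and record the initial rates. Include wells without enzyme as blanks.

After subtracting the blank, calculate percent inhibition as 100 × (1 − rate with inhibitor / rate without inhibitor). If Prolastin meets your existing acceptance limit at the working concentration, record the new lot number and carry on running your plates as before.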